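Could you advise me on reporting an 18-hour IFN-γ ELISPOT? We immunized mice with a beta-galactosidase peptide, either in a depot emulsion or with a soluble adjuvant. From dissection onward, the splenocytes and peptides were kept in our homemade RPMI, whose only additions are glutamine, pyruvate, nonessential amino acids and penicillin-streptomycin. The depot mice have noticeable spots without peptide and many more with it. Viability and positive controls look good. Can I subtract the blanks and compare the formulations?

Yes, go ahead. Raised blanks in a single group would concern me in a commercial serum-free medium, whose ingredients can stimulate cells primed by just one vaccine. I would then retest the same cells side by side in that product and base RPMI. Your recipe already is base RPMI, with no added protein, and it suits an 18-hour assay, so that explanation does not apply.

Calculate peptide minus no-peptide spots for each mouse and compare formulations. Show the blanks separately. Continuing activation in the depot mice is plausible, although these counts alone cannot establish it.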